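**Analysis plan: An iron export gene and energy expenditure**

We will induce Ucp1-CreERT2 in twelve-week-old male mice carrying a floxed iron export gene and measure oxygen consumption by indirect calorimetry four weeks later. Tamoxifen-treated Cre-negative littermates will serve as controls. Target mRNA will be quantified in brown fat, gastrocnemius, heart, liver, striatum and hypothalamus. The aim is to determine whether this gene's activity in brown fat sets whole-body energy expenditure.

Neither striatum nor hypothalamus stands in for the choroid plexus, where this driver with Ai9 can show recombination in a small percentage of cells. Cre activity in those cells is the likely cause, but it is unconfirmed. Reporter background, or trace activity sufficient only for the sensitive reporter, could also account for it. Target deletion and tamoxifen dependence remain unsettled. Our procedure is the same under each explanation.

We will survey organs broadly in an Ai9 cross matched for age, housing and induction, with uninduced and Cre-negative controls. Positive sites will be sectioned, and all extra sites named.

Plexus from several treated floxed littermates of each Cre genotype will be dissected ahead of brown fat to avoid carryover. Genomic PCR for the recombined allele must detect dilutions below the reporter-positive fraction.

A negative result will not identify the signal's cause and will be reported as no detectable deletion, alongside the reporter finding. A Cre-dependent product will be reported as deletion. If that could explain altered oxygen consumption, we will use local deletion or an independent driver before attributing it solely to brown fat.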